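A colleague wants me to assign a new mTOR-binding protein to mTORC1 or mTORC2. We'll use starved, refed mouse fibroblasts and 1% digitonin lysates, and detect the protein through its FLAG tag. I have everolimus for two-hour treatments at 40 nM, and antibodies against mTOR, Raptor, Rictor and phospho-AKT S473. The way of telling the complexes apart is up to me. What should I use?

The quick route is to see whether the drug removes the protein from mTOR. But that uses a tool selective for function to sort things by physical attachment. What a kinase accomplishes in cells and what accompanies it out of a lysate can change independently.

If everolimus also reduces mTORC2 recovery, an mTORC2 partner could fade from my precipitate, and I'd misassign it to mTORC1, reassured by steady phospho-AKT.

And in this system it does: Rictor falls along with Raptor within two hours, with S473 unchanged, though no one knows how. I'll make the assignment from separate Raptor and Rictor IPs of drug-free cells, alongside an IgG control, blotting each for FLAG and mTOR. If I add everolimus later, I'll measure both partners per precipitated mTOR, and won't count drug sensitivity as proof of mTORC1 membership.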